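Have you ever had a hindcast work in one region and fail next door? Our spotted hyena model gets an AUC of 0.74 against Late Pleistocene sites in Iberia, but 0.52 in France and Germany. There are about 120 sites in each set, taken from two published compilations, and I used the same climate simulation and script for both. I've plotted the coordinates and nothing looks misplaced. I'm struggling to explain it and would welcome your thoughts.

I haven't run hindcasts myself, but this is a recognised pattern. Assuming you trained on modern African records, my best bet is that the model is extrapolating in the north. Cave hyenas there lived through winters far colder than any living population experiences, while much of Iberia stayed closer to the training range.

These are the causes I'd consider, likeliest first:

- The modern niche is missing its cold end. Run a MESS analysis and inspect the winter temperature response. If northern sites lie outside the training range and score uniformly low, or flat through clamping, their ranking means little. Simpler responses may help, but the real fix is adding dated fossils to the training data and testing on a withheld region.
- The compilations differ. One may pool layers, accept looser dates or omit carnivores from archaeological lists. Apply the same rules to both, such as single layers, calibrated dates and at least five other identified mammals. Judge this by whether the gap narrows, since dropping species-poor sites can remove easy absences and lower both AUCs. Treat old bone radiocarbon dates cautiously, as they often come out too young.
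- There is little to discriminate in the north. If hyenas lived almost everywhere, their presence in a deposit mostly reflects whether it was a den. Rescore using caves only, and separate dens from human occupations. Iberia may simply offer a stronger climatic gradient.

The quickest way to separate these is to plot predicted suitability for presences and absences in each region, coloured by MESS value. Northern scores bunched together with negative MESS suggest extrapolation. Well-spread but overlapping scores in familiar climates point towards the compilations, while high scores throughout suggest a widespread animal.

Put an interval on the gap too. With 120 sites each and reasonably balanced classes, it is about 0.22 plus or minus 0.14, so probably real but possibly much smaller.

If nothing resolves it, report the regions separately, with the share of sites in novel climates, and limit your conclusions to where the model shows skill. A pooled AUC could mostly reflect differences between the regions.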